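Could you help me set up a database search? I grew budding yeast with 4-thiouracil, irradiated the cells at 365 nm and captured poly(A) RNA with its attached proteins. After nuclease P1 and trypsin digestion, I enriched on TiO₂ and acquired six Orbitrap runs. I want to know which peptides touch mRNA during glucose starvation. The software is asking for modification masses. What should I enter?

Most people would enter 4-thio-UMP minus H₂S (+306.0253 Da) and a few dinucleotides, because P1 leaves 5′-monophosphates. You also need the single nucleotide with two phosphates, +385.9916 Da. It can be the commonest adduct in this preparation, and dinucleotide entries will not find it.

Pilot those masses on one run, along with variants carrying extra HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Keep both mononucleotides and whatever else matches convincingly. Make the adducts cleavable, allow any residue and at least two missed cleavages, and choose the fragment remnants that give the most matches at 1% false discovery rate.

Leave protein phosphorylation off, but remember that a phosphopeptide with the monophosphate weighs exactly the same. Look for several fragments showing unphosphorylated serine, threonine and tyrosine. Also treat a parallel sample with lambda phosphatase, which acts poorly on nucleotides. Ordinary phosphopeptides, searched separately, should dwindle while true diphosphate matches persist.

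Evidence for this adduct's dominance is limited and its origin is unproven, so count each adduct across your six runs.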